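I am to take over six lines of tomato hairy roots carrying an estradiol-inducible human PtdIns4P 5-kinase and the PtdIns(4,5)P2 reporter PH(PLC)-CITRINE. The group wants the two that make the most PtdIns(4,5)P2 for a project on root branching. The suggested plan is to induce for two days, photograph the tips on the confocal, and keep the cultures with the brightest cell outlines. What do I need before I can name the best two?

I need a lipid measurement first. In Arabidopsis with this inducible kinase, PH(PLC) remains cytosolic in roots while seedling extracts shift massively from PtdInsP to PtdInsP2. Picking bright outlines there can throw away a highly active line. Whether tomato does the same is unsettled, so I'll start with the assay that works in Arabidopsis.

For each line, I'll set up three induced and three mock root samples of similar size. Each gets 10 µCi of ³²P-orthophosphate for about 20 hours. Then I'll extract the lipids, separate them by thin-layer chromatography, quantify PtdInsP and PtdInsP2 on the phosphorimager, and compare the shift against each line's mock.

To learn whether microscopy could prescreen future cultures, I'll image roots from the same batch at the same dose and time. The reporter has to follow the lipids in both a strong line and a weaker one before I use it that way.

All six cultures stay alive until the plates are read, and the two with the largest shifts go to the branching project.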